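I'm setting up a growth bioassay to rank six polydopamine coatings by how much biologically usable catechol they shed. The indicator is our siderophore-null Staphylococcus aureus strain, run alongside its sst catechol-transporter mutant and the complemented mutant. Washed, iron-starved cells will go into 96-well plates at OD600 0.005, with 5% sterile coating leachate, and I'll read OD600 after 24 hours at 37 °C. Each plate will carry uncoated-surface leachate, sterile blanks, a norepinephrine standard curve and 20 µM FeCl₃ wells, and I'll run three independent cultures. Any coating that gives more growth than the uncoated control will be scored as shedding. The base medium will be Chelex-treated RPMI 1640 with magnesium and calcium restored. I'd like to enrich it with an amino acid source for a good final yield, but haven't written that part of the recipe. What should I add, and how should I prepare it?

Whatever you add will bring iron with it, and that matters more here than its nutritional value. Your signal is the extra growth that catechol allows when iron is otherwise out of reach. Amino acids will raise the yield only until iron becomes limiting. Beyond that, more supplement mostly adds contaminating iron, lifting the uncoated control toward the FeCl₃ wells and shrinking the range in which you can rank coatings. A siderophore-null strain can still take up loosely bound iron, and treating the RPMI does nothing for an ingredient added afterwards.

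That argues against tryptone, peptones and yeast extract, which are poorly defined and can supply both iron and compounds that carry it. Those carriers deserve as much attention as the iron, because stripping a stock with Chelex need not remove them. Would I know that a casein hydrolysate was free of them? Its minor organic components are unspecified too, and anything resembling a catechol could feed your indicator through Sst. The parent would then outgrow the mutant without any coating, and that background could conceal the differences you want to rank.

Since you only need amino acids, I would supply them as purified compounds and leave out casamino acids. Prepare the mixture in ultrapure water, adjust it to pH 7.4, filter sterilize it, and add the least that gives an adequate yield when iron is plentiful.

Validate the finished medium on one plate with all three strains and no leachate. You want similarly poor growth without added ligand, good growth of all three with 20 µM FeCl₃, and norepinephrine rescue of only the parent and complemented strain. With that pattern, extra Sst-dependent growth can reasonably be credited to the coatings.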